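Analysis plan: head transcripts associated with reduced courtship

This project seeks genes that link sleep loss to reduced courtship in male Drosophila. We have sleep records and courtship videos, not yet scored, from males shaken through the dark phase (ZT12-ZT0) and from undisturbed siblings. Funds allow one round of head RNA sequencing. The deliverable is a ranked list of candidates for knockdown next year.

Sequencing will wait until a schedule demonstrably lowers courtship. Dark-phase shaking generally leaves morning courtship about normal, so the existing design could yield genes from flies that lack the deficit. ZT16-ZT4 lowers courtship, but 16 hours gives a stronger contrast.

We will therefore prepare three groups, all finishing at ZT4:

- The long group will be shaken from ZT12 at 15 seconds per minute.
- The short group will be shaken from ZT20 at 30 seconds per minute.
- The reference group will remain undisturbed.

Duration multiplied by shaking fraction equals four hours in both treated groups, which matches their mechanical exposure.

Because these schedules have limited validation, we will first assay about 24 males per group for 10 minutes, 30 minutes after stopping. We will proceed if the long group courts much less than both others, still walks, and shows rebound in parallel flies against the same pretreatment hours.

Heads will come from unassayed siblings at assay time. Transcripts distinguishing the long group from both others will rank highest. Those changing equally in both shaken groups will be flagged as possible agitation responses.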